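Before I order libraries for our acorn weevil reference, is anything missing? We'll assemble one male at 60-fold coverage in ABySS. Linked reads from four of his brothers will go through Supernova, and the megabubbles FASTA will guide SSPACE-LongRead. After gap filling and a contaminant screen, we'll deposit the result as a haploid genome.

Your deposit is meant to hold one copy of everything, yet it draws on a file designed to hold alternatives. Scaffolding can transfer that surplus even to contigs that have none.

Megabubbles reports both haplotypes of phased regions, and using four weevils probably worsens matters, brothers or not. Expect many or most complete BUSCOs to be duplicated, and anyone downloading the genome to see gene expansions that aren't there.

Please change the order to linked reads from one weevil. Ask for pseudohap2 output, and guide the scaffolding with one pseudo-haplotype alone. Some allelic copies may slip through even then, so first test that file for BUSCO duplication, half-depth regions and length above a single-animal k-mer estimate. Where these reveal haplotigs, remove them with Purge Haplotigs, and retest before starting SSPACE-LongRead.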